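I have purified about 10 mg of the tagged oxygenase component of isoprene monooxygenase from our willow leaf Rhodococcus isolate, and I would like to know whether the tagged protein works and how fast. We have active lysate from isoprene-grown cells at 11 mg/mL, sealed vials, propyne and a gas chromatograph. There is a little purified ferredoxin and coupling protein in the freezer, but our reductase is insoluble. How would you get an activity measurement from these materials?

Most people would knock out the lysate's own oxygenase and then add as much purified protein as they could spare. The knockout is right, but a large dose can lower the rate until active enzyme seems dead. The surplus probably captures scarce partners, especially coupling protein, leaving fewer functional assemblies.

1. Use 300 µL of lysate in every 1 mL reaction, giving 3.3 mg of protein. This fixes the partner supply.
2. Set the oxygenase at one tenth of that mass, 0.33 mg, and bracket it with about 0.08, 0.17 and 0.66 mg. This choice matters most, as a little over 0.8 mg may already fail.
3. Before adding purified protein, treat the lysate for 15 minutes at pH 7 with 1% propyne in the headspace, 5 mM NADH and 5 mM DTT. Replace the headspace with air. Handle a mock portion identically without propyne.
4. Assemble the dose series in treated lysate. Your controls are buffer, treated lysate alone, mock lysate alone, and mock lysate plus 0.66 mg of oxygenase. If the addition slows the mock lysate, your preparation inhibits at that dose.
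5. Introduce roughly 200 ppmv isoprene, equilibrate at 30 °C and start with NADH. Measure the headspace at 3-minute intervals for 15 minutes.
6. Compute apparent specific activity as (rate with added oxygenase − rate of treated lysate) / mg added. Use only doses on the proportional rise. A few nmol/min/mg is plausible for partly iron-loaded enzyme, although partner supply affects the value.
7. If activity does not return, use less oxygenase or add your ferredoxin and coupling protein, each equimolar with it. Continue to rely on the lysate's reductase, since a substitute may reduce ferredoxin without driving turnover.
8. If that also fails, check for two irons per αβγ unit and for the small γ subunit, which early gel filtration fractions can lack.

The suggested ratio rests on sparse evidence and the mechanism is unconfirmed, so trust your titration. Higher doses may work when you raise the partners too.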